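Dear student,

Twenty residues, left by an early stop codon, can apparently do a whole protein's job. Add a small detection tag and that remnant can stop working, possibly through disturbed folding, so the mutation gets blamed for the tag's damage.

Likewise, two peptide building blocks can seem to mix differently in fibers when their fluorescent dyes are exchanged, probably because each responds differently to its dye. In both cases, an attachment's effect depends on what carries it.

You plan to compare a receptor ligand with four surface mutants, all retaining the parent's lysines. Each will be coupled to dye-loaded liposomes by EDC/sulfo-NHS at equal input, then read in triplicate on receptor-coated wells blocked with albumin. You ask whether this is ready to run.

Your molecules also differ while sharing an attachment, whose effects need not cancel. The liposome is your tag, and a working mutant could look as dead as that remnant. Identical lysines don't make coupling equivalent: other substitutions can erase the signal, probably by changing how much protein attaches and which way it faces.

You have no dyes to exchange, so fix the attachment site instead. Give all five proteins the same Avi-tag away from the binding face, biotinylate with BirA, remove free biotin and confirm near-complete labelling by gel shift. Load one batch of neutravidin liposomes, titrating from about 1–4 nM protein with 1 µM lipid, and compare at equal molar loading no higher than the signal peak.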